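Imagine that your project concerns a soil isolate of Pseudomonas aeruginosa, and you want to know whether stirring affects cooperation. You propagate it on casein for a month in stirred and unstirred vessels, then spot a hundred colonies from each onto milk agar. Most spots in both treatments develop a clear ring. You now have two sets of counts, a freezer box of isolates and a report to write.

Calling every ringed colony a cooperator could inflate both counts and hide a difference between your treatments. The ring mainly reveals LasB, which cuts protein into peptides. Living on casein also takes a secreted aminopeptidase, and that enzyme depends on RpoS. A cell that loses RpoS keeps its ring while letting others finish the digestion. Allow for as much as a quarter of a population doing this.

So give every isolate a second plate. Use M9 without ammonium, containing 0.5% sodium pyruvate and, for nitrogen, only 0.5% N-acetyl-L-glutamate. Include wild-type, lasR and rpoS controls, and read it after 24 hours at 37°C. A ringed isolate with little or no growth here is provisionally a cheater.

Why provisionally? The mechanism is unknown, and the limited evidence comes from PAO1, so your soil strain needs its own validation. Take representatives of every class, including those that passed both plates. Sequence rpoS, grow them alone on casein, and compete marked versions against a cooperator at 1:99 for 24 hours. A cheater does badly alone but gains in the mixture.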